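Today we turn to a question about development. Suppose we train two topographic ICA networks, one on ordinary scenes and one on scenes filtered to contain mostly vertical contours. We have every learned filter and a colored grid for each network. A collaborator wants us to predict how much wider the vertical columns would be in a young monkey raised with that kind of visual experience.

Begin by putting every unit where it looks in the image. Fit Gabors, discard the poor fits, and mark each center with its orientation color, without smoothing. Why not simply measure widths on the grid? Because a monkey's cortex follows visual space smoothly, and this grid does so only in small pieces. A vertical cluster and a faraway horizontal cluster may watch the same location, leaving no column to measure.

So test each network. Split orientation into four, five and six equal ranges. For a class of M units, use B equal spatial bins, with B about M, and sum p log(pB) over occupied bins, p being the fraction of centers in each. Compare that sum with 10,000 uniform scatters of M points over the same area. Middling or low values give no support for columns, provided the test can find planted ones. High values must also beat shuffling orientations among the centers.

Expect the domains to dissolve, though you must check with these images. If they do, you can report how many units prefer vertical, but you cannot predict column width.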